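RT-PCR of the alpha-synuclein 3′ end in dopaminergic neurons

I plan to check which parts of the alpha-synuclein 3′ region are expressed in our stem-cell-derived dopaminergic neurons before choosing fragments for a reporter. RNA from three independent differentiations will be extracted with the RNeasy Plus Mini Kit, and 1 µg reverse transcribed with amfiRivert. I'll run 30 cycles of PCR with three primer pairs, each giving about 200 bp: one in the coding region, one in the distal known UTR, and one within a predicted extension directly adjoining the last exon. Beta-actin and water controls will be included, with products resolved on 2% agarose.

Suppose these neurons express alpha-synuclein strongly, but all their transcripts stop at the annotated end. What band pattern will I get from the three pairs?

I'll start with which templates each pair has available. Transcripts that reach the annotated end contain both the coding region and the distal known UTR. With strong expression, 30 cycles should amplify both easily. Oligo(dT) priming might favour the distal product, while any use of earlier polyadenylation sites would favour the coding product, so their brightness needn't match.

The extension pair has no mature transcript to copy, but I wonder about genomic DNA. The extension adjoins the last exon, so genomic template would give the same 200 bp product as a real extended transcript, and the water control wouldn't reveal it. However, the Plus kit includes a genomic DNA eliminator column, and only part of the reverse transcription normally goes into each PCR. As a rough estimate, 30 cycles at realistic efficiency need hundreds of starting copies to give a clear band, corresponding to around a nanogram of human DNA. That would be about 1 to 2% of a typical input of 50 to 100 ng RNA equivalent. A column that isn't overloaded should leave well below that, so I would expect nothing, or at most a trace.

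I also consider nascent RNA, because polymerase runs past the polyadenylation site before terminating. That downstream RNA is rapidly degraded and scarce beside an abundant mRNA, so it is unlikely to give a convincing band at this cycle number.

I therefore expect clear bands of about 200 bp from the coding and distal UTR pairs, and no convincing band from the extension pair, in all three differentiations. Beta-actin should be positive and water blank. A genomic DNA lane would show that the extension primers work, and a reaction without reverse transcriptase would help explain any faint trace. That pattern supports choosing reporter fragments from within the annotated UTR.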